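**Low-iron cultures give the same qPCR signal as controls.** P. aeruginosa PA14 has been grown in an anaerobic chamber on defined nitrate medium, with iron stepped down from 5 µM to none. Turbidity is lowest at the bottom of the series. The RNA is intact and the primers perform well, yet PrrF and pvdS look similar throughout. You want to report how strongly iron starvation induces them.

Reporting weak induction would understate what these cells can do. Withholding iron during nitrate respiration can halt growth without triggering much response, possibly because this metabolism demands so much iron. Neither low turbidity nor low cellular iron validates the condition, and harsher depletion is unlikely to help.

**Remedy.** Keep Fe(II) at 5 µM and add 10 µM calprotectin, an Fe(II)-binding protein that permits growth with strong PrrF and pvdS induction. Exchange it into 20 mM Tris, 100 mM NaCl, pH 8.0, and calculate heterodimer molarity as A280/18,450 for a 1 cm path. Give controls matching buffer. Supply both arms with replete trace metals and 1 mM calcium, which tight binding requires. Inoculate unstarved cells at OD600 0.05 and collect them after around 8 hours at 37°C.

**Verification.** This has not worked uniformly across labs, so check that your cells keep dividing as PrrF, feoB, and phuR rise. Avoid judging by pvdA or pyoverdine, which can stay flat anaerobically. Track znuA and mntH2, since other metals are bound too.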